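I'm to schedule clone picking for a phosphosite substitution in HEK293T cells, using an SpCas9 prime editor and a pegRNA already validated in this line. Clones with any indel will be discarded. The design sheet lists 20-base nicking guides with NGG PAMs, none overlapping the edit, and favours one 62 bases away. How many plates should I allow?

The usual fear is a dud pegRNA, but ours is validated in these cells. What bothers me is that my estimate would rest on a list pruned by a yes-or-no requirement before anything was tested. Requirements modelled on strong performers throw away weak ones that would have served. Biochemists lose real subunits of membrane complexes this way, by insisting that partners pull each other down in both directions when many manage only one.

Our requirement is NGG. It leaves guides that also nick unedited DNA, so both strands can be nicked at once, causing indels. A guide matching only the edited sequence mostly waits until the edit exists. If the sheet has hidden one, I'd be budgeting for spoiled clones that I could avoid.

SpCas9 recognises NAG weakly, and that can suffice for a second nick, though evidence is thin. So I'll scan the edited sequence, opposite the pegRNA protospacer, for both PAMs, favouring guides with the edit within about ten bases of the PAM. I'll sequence replicate pools beside untreated cells, pegRNA alone and the listed guide. Of the guides that beat pegRNA alone with acceptable indels, I'll take the best edit-to-indel ratio, and calculate plates from that pool.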